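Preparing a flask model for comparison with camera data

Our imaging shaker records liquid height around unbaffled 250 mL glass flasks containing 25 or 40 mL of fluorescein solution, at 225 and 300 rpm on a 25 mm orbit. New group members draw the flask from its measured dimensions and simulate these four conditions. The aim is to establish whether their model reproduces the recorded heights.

1. Record the largest inner radius R, corner radius r and cone tilt α from vertical, because these fix the junction.
2. Draw the corner through 90° + α, finishing at height r(1 + sin α) and radius R − r(1 − cos α). A quarter circle leaves a kink that can drop crest and tail by up to about 15 mm, far beyond static estimates.
3. Inspect every condition for a low tail with a shoulder at junction height, because the effect's dependence on speed and fill is uncertain.
4. Correct the shape before touching wetting settings, since contact angle, surface tension and unresolved water film have little influence.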